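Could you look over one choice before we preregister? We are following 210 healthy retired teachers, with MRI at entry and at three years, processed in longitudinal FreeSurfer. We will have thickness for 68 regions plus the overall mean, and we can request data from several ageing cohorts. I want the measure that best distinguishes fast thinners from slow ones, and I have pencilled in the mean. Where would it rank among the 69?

Expect it near the middle or somewhat higher. Averaging reduces genuine variation in thinning roughly as much as it reduces noise, and only their ratio determines rank.

For all 69 measures, take S as the variance of slopes, in percent per year, adjusted for age, sex and scanner. Use adults scanned at least four times over more than four years. Take E as half the variance of percentage differences between rescans days apart. Your three-year reliability is S/(S + E/4.5). Recalculate with several cohorts before committing, since one dataset's winner often loses elsewhere.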